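PCR on nasal swabs is meant to identify sheep carrying a respiratory mycoplasma. I read that the extracts can inhibit the test, possibly through their abundant DNA, so that less extract finds more carriers. What interests me is that delivering a sample also delivers things that can obscure it.

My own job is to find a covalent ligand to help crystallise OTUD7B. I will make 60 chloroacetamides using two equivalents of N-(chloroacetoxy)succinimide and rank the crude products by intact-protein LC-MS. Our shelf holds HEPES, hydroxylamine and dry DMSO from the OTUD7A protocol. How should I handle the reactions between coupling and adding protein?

Anything I use to destroy spare ester will enter the assay, just as the swab's inhibitors enter the PCR. Hydroxylamine is the natural choice, but it can cost OTUD7B its signal, possibly by destabilising it, even though OTUD7A copes. My best ligand could go unseen like a missed carrier. Unlike the veterinarian, though, I can simply decline to add the troublemaker.

I will compare absolute protein signal after 24 hours at 4 °C with DMSO, hydroxylamine, and amine-free mixtures both quenched and unquenched. If sensitivity shows and the unquenched blank leaves mainly unmodified protein, I will add nothing after coupling. Reagent-only wells will give the background, multiple labellers will be dropped, and the winners must label again as purified compounds before crystallisation.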